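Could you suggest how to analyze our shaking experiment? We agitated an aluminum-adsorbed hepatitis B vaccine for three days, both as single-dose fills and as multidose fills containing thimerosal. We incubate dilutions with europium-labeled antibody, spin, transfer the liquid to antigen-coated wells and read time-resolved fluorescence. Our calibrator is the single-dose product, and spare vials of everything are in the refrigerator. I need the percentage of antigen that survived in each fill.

Read the shaken multidose vials against unshaken multidose vials, diluted identically in the same run. Thimerosal follows the liquid into the wells, where it can lower maximum signal and alter slope, apparently by affecting coating antigen or antibody. Against your single-dose calibrator, that dimming could pass for surviving antigen.

Fit a four-parameter logistic to each fill's refrigerated control, and hold its plateaus and slope for that fill alone. Percent surviving is 100 × control EC50/shaken EC50, where EC50 is the midpoint concentration. The bias with your readout is unknown, so overlay both controls to look for distortion.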